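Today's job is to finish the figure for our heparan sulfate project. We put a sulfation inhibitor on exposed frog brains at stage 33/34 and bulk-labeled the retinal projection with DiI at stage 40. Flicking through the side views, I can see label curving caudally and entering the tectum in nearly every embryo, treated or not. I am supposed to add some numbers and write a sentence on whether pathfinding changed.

What does label in the tectum prove? It shows only that some axons arrived. Many others could be sitting at the mid-diencephalic turn, and the successful ones would still give me a normal angle and length. I need to know whether the tract narrows there.

I'll set landmarks, edge rules and a search boundary on controls, then code the images. For each good fill, innervated or otherwise, I'll divide the greatest width past the turn by the perpendicular width at the turn. A tract that arrives there and goes no farther scores zero, and one that never arrives is listed apart. Untreated siblings should come out around 1, and that comparison goes in the figure.

Before calling a lower value stalling, I'll check that the distal tract really is thinner, since a swollen turn would also lower it, and that tips collect at the bend. Tips strewn along the route would send me to older embryos to test for slow growth. Misrouting gets its own panel, and I won't convert widths into axon counts.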